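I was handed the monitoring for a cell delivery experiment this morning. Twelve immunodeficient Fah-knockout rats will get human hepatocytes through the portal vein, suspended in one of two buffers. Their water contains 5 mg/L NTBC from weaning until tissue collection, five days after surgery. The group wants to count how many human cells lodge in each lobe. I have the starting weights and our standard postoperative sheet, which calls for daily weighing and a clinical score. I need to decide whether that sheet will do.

My first thought is about what I am asking weight to tell me. When Fah-deficient rats have their NTBC lowered or removed to help a graft expand, the liver can be badly injured without a matching fall in weight. In that kind of experiment I would put the return to full dose on fixed dates, calibrated beforehand, because waiting for a rat to get lighter could cost its life.

But these rats stay on 5 mg/L until the end. That is the protective maintenance dose, so there is no injury phase and no rescue to time. Counting cells that lodge in the first few days doesn't require selective expansion either.

Weight is therefore doing its everyday job of flagging poor eating, dehydration or a difficult recovery from surgery. The standard sheet will do. I'll weigh daily, check wounds and behavior, give the prescribed analgesia, and make sure each rat is drinking its medicated water. Anything that crosses our normal limits goes to the veterinarian. I'll print the sheets today.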